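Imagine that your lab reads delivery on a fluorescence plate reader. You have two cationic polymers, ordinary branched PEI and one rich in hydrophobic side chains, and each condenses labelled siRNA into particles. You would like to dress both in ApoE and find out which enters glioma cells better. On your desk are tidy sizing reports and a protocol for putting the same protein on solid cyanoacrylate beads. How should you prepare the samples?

That bead protocol will probably begin with polysorbate 80, and that is the step to cross out. Your particles are held together by charge, and the surfactant can bring their uptake down to that of naked siRNA. Perhaps they come apart in medium, though that remains unproven. You get no warning at the bench, because diameter and charge can look fine while ApoE binding actually improves.

So let polymer and siRNA assemble for 30 minutes in 10 mM HEPES, pH 7.2, near N/P 7 for PEI. Then simply add ApoE, starting at 12.5 µg/mL, and allow an hour at room temperature. Give cells coated particles, an equal volume of uncoated ones, or naked siRNA for 24 hours without serum.

Remember that a plate reader also sees whatever sticks outside the cells, which flatters hydrophobic polymers. Wash, and quench with trypan blue.

Expect PEI to benefit a little and its hydrophobic rival rather more. Few polymers have been examined, so titrate the protein yourselves and confirm your winner by knockdown.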